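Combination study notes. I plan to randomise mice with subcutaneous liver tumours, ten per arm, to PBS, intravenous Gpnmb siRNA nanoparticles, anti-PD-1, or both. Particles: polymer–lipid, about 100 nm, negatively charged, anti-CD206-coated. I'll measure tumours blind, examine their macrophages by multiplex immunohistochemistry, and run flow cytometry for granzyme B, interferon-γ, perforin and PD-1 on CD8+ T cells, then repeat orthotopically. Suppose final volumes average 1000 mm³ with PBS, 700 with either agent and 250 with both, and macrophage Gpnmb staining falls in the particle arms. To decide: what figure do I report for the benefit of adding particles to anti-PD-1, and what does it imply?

Since you are asking what the particles add to anti-PD-1, your comparator is anti-PD-1 alone, at 700 mm³ against 250. The 75% reduction from PBS includes the antibody's own contribution. Each agent alone leaves 70% of control volume, so independent proportional effects would leave 49%, or 490 mm³, and simply adding the two absolute reductions would leave 400. Your combination beats both expectations.

One concern is that the particles act beyond the tumour, since CD206 is also present on liver sinusoidal endothelium and other macrophages. General illness can slow tumour growth, but the particle-only arm carries that burden too, so it is already included in the 490. To explain a further halving, the combination would have to cause substantial extra toxicity, and nothing you describe suggests it. Body weights, liver enzymes and organ histology would document this, but I would not discount the result for it.

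What does not cancel against PBS is the carrier, its antibody coat and the RNA itself, any of which might stimulate macrophages and help checkpoint blockade. That cannot change the measured benefit of adding the particles, because it is part of that benefit, but it could account for some of the mechanism. Lower Gpnmb staining supports target engagement without proving that silencing caused the response. That claim needs identically coated control-siRNA particles, with and without anti-PD-1.

Report that adding the particles reduced mean final tumour volume by about 64% relative to anti-PD-1 alone, a difference of 450 mm³, with its confidence interval. The combination volume is about half that expected from independent action, which suggests synergy at these doses, provided the interaction on log volumes supports it. This implies that the formulation improves the response to anti-PD-1 in this subcutaneous model, consistent with a role for macrophage Gpnmb, and your orthotopic repeat will show whether that holds in the liver.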